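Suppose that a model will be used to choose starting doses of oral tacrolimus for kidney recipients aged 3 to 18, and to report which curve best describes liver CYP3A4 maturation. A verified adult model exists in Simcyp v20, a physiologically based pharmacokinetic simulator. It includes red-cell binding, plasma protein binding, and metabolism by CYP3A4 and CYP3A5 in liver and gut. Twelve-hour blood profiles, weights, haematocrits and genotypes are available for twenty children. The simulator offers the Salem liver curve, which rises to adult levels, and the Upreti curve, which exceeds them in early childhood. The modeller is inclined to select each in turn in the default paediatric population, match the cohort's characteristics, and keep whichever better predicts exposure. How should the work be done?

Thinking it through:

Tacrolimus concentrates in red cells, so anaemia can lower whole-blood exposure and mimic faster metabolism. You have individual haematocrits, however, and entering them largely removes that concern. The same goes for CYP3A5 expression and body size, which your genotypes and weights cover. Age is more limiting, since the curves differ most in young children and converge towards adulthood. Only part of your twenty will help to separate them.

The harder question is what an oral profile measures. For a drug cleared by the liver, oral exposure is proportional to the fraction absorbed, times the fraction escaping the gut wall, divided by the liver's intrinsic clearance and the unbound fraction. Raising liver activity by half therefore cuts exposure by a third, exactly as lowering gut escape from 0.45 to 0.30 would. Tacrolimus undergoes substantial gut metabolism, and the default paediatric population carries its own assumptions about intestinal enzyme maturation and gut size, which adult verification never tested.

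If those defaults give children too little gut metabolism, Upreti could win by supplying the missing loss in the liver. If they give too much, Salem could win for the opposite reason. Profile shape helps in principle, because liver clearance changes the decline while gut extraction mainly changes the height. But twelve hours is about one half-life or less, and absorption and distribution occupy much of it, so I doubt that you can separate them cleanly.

I have been treating those defaults as one fixed background, however, and that deserves checking. Nothing in your description could tell us otherwise, but limited experimental testing of this release has found that the gut changes with the liver choice. Salem brings an intestine that matures towards adult levels, whereas Upreti brings no intestinal ontogeny. Your comparison could therefore reject Upreti for an error belonging to its gut setting. Giving the intestine a childhood peak too sometimes improves predictions considerably, though findings disagree and a better fit would not prove the biology. Open the intestinal CYP3A4 settings under each option to confirm what your copy does.

I would specify gut ontogeny by hand, testing both liver curves against identical rising, flat and childhood-peaking intestinal curves, with each child's own characteristics. Take starting doses from the pairing that predicts exposure best without age bias, and follow them with measured troughs. Declare a liver winner only if it survives all three gut choices. I am fairly confident of useful doses, and much less so of identifying liver maturation.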